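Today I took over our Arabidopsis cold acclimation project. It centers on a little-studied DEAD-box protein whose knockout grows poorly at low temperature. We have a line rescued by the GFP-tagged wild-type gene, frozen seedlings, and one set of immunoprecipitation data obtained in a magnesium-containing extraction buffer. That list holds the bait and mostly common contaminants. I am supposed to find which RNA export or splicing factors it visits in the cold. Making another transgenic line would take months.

I already have the right bait. A Vasa-style E→Q line could cost months and bind partners worse, even if the protein clamped RNA. What I should change is the extraction, where magnesium lets ATP turnover continue and complexes come apart.

I will thaw ground tissue into 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, leaving out magnesium and ATP. After checking that my beads withstand dithiothreitol, I will allow an hour's binding at 4°C and give three washes, all with EDTA present.

I cannot assume this works in plants, since its support comes from insect cells, and metal-dependent complexes may suffer. A second portion therefore gets 5 mM magnesium acetate instead, and a third gets magnesium plus AMP-PNP. Silver staining beside GFP-only controls should reveal specific bands.

Nucleotide could retain one factor while evicting another, so both nucleotide-free and supplemented preparations go for sequencing by mass spectrometry. Candidates will then need endogenous reciprocal immunoprecipitations and binding tests with purified helicase.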